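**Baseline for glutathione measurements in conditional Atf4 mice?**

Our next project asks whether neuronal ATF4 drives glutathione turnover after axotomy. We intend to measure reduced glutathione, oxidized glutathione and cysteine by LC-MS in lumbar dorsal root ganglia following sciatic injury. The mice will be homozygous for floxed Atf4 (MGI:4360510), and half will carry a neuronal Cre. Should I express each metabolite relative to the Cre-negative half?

**Best answer:** No, use true wild types and presume your Cre-negative homozygotes are deficient. In one colony, and possibly others, they lack detectable ATF4 in injured ganglia, so a real metabolic effect could vanish from your comparison. First blot ganglia from about three such mice and three wild-type littermates, uninjured and 24 hours after crush. Require a p-c-Jun rise in both genotypes and clear wild-type ATF4. If the genotypes match and Cre removes the protein, keep your plan. Otherwise, run the metabolomics with knockdown or a validated allele against wild-type controls.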